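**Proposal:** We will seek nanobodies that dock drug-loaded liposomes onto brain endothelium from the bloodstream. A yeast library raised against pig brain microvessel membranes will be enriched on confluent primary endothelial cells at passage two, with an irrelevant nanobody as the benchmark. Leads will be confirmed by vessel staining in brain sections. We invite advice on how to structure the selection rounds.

**Review:** Both of your tests locate binding only to the general vicinity of the cell. Measurements that coarse overstate association, because things lying against a structure are included in it. Epithelial delivery assays suffer from this when reporter-positive cells perched on the sheet are counted as members.

Here the extra material is extracellular matrix, which can accompany your immunogen and will be present in your cultures. Matrix binders can outnumber surface binders in such a library. They would surpass your benchmark and outline vessels convincingly, yet recognize basement membrane lying behind the endothelium, away from circulating liposomes.

Please open every round, including round one, with a two-hour subtraction at 4°C on decellularized matrix from your own primary cells. A late collagen step would probably miss most of these clones. Transfer the unbound yeast and two washes straight to live cells for another two hours. Report fractional recovery on each substrate, make a cell-to-matrix ratio well above one your milestone, and retest individual leads on both.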